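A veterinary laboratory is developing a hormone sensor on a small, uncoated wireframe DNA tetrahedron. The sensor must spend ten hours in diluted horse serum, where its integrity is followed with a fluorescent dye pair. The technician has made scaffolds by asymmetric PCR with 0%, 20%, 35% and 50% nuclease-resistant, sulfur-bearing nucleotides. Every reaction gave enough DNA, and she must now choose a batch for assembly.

**1. Which batch is the best starting choice?**

She should take 20%, meaning 40 µM α-thio-dNTP plus 160 µM normal dNTP per base. Around 15–20%, ten-hour survival can roughly double.

**2. Why not 50%, given that it amplified?**

Folding fails before synthesis does. It deteriorates near 35% and is poor at 50%, leaving easily digested particles. Extra staples offer no visible rescue.

**3. What should she verify?**

The optimum rests on limited evidence, so she should compare folding by microscopy, and survival in horse serum, against the unmodified batch.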